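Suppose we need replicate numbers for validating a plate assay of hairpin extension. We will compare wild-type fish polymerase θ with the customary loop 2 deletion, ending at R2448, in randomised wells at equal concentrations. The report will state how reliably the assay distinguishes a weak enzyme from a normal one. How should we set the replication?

Edge evaporation might seem the main threat, but randomisation keeps it from systematically favouring either protein.

This deletion removes two things at once, recalling the YAP mutation that loosens two protein partnerships and gets one blamed for both. Along with the loop goes a primer-binding arginine, whose loss causes the severe hairpin defect and makes the loop appear essential.

That misleads only when someone assigns the defect to a structure. Our report needs a weak enzyme, and the reason for its weakness cannot change whether the assay detects it. Use the deletion as it stands. Run a pilot plate, estimate the scatter for each protein, and choose enough wells for the precision required, repeating on separate days.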